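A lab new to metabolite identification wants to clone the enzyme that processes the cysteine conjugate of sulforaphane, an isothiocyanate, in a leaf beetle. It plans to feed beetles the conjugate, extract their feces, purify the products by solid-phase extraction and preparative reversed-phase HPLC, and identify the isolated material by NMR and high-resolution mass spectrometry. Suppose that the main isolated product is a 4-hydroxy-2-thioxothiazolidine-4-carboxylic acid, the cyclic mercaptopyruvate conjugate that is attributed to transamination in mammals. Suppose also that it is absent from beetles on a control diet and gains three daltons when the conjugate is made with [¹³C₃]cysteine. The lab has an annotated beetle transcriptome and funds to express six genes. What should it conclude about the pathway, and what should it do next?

The diet control ties the product to the conjugate, and the three-dalton gain shows that the cysteine carbons are retained. This argues against lyase cleavage, which would separate those carbons from the sulfur. Release and recapture of cysteine is possible, but should dilute the label with the beetle's own supply. Neither observation reveals when the cysteine nitrogen leaves, and that determines which enzyme to clone.

A transaminase would pass that nitrogen to its cofactor and release a keto acid. The dithiocarbamate nitrogen would then attack the ketone, closing the observed hydroxy ring. An amino acid oxidase or dehydrogenase would instead release an imino acid. This could hydrolyse to the same ketone, but the attacking nitrogen is already tethered nearby and could close the ring first. The beetle would then excrete a 4-amino ring that still holds the cysteine nitrogen.

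That compound would next pass through extraction, a solid-phase cartridge, aqueous and often acidic HPLC, and drying. Its ring carbon bears two nitrogens, an arrangement prone to losing ammonia and taking up water. It could therefore reach the NMR tube as the 4-hydroxy compound, diet-dependent and carrying all three labels. The structure would be correct for the isolated material while misrepresenting the metabolite. This is a chemically plausible risk, not an established event, but it could send all six cloning attempts into the wrong family.

The lab can conclude with fair confidence that the cysteine alpha carbon is oxidised with the skeleton intact. Transamination remains unproven.

Before choosing genes, it should feed conjugate made with [¹³C₃,¹⁵N]cysteine and immediately analyse cold, neutral extracts of fresh feces by high-resolution LC-MS under mild conditions, following an aliquot through the original purification. The amino compound would be 0.984 daltons lighter than the hydroxy compound when unlabelled, and would gain four daltons with labelling. If it appears and gives way to the hydroxy form, the six slots should go to oxidase or dehydrogenase candidates. If only the hydroxy form appears, both routes remain open, and the slots should be split between those candidates and aminotransferases.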